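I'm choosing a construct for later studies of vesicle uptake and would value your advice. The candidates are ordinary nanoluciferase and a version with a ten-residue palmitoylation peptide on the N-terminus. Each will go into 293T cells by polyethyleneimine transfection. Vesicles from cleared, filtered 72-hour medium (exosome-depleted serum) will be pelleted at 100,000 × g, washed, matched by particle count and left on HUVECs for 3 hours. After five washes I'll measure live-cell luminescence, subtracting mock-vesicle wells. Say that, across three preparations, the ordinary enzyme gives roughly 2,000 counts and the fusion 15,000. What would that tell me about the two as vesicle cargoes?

Ordinary nanoluciferase is soluble, so vesicles capture only what happens to be in the cytosol they enclose. Palmitoylation anchors the enzyme to the membranes from which vesicles bud, which should put more into each particle. With particle numbers matched and mock wells subtracted, your counts compare how much active reporter the same vesicle dose leaves with the HUVECs.

Could the peptide or its anchoring inactivate the enzyme and hide delivered cargo? Nanoluciferase generally tolerates terminal fusions, and here the modified version is the brighter one. Any loss of activity would mean you were underestimating its advantage in protein carried, so it could not reverse your choice.

The readout includes both bound and internalised vesicles, and better loading is the likeliest reason for the difference, with no need for the vesicles themselves to be taken up faster. The fusion gives about 7.5 times as much cell-associated signal per particle added, so it is the better reporter cargo and the one to use for your uptake studies.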